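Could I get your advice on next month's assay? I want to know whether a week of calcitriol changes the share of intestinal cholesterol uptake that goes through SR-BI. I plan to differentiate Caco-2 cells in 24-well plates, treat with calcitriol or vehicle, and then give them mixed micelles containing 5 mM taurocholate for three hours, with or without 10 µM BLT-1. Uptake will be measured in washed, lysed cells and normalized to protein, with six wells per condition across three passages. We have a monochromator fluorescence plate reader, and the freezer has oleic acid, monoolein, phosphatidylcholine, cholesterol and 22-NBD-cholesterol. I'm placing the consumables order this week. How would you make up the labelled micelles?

You want a share, meaning the uptake that BLT-1 blocks divided by the total. The label must therefore divide itself among SR-BI, NPC1L1 and passive transfer much as cholesterol does, so let's compare those routes before mixing anything.

Cholesterol dissolves in water only at tens of nanomolar, and its slow escape from lipid carriers gives transport proteins their advantage. The probe in your freezer has a bulky, polar NBD group in place of much of the side chain. I would expect it to enter membranes unaided considerably faster.

Suppose SR-BI carries 40 units of cholesterol and everything else carries 60. If the probe moves five times faster by those other routes, a true share of 40 percent reads as about 12. These numbers are only illustrative, but they show how a calcitriol effect could sink into the scatter if the probe masks SR-BI activity, a point on which laboratories' results differ. Your reader would still give a bright signal, and neither replication nor a shorter incubation would restore the proportions.

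The other worries are smaller. Taurocholate at 5 mM is near its micellar threshold, but phospholipid and monoolein help it aggregate. Protein normalization handles modest growth effects of calcitriol, and 10 µM BLT-1 should give ample inhibition. Three hours is reasonable for real cholesterol, which accumulates slowly.

Would a tritium tracer give enough signal? Half a millilitre at 1 µCi/mL supplies about a million disintegrations per minute, so even one percent uptake gives ten thousand. Seventy-two wells would need only 36 µCi.

I would order tritiated cholesterol this week and leave the NBD probe in the freezer. Combine solvent stocks to give final concentrations of 50 µM cholesterol, 0.5 mM oleic acid, 0.3 mM monoolein and 0.1 mM phosphatidylcholine, with tracer at 1 µCi/mL. Dry under nitrogen, disperse in concentrated taurocholate, dilute to 5 mM with warm serum-free medium, sonicate and filter. Confirm access to licensed bench space and a scintillation counter before ordering, and count each filtered batch to establish the delivered dose. I am confident about the choice of label, although I cannot predict how large the NBD bias would be.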